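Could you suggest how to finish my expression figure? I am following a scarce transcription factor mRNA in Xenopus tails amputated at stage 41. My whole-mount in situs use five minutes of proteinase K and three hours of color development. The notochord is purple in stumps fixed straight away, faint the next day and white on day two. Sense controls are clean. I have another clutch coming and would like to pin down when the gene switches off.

First find out whether it switches off at all. The notochord admits reagents poorly unless it has been cut open, and epithelium seals that cut within a day. Your series could be following wound closure while the RNA stays put. Clean sense controls cannot exclude this, because a probe that never gets in also leaves no color.

Use the next clutch to build your protocol around the sealed stumps.

1. Fix spare day-one and day-two animals for a pilot. Digest for 15 minutes, initially with 10 µg/mL proteinase K at room temperature.
2. Give every wash in PBS with 0.2% Tween a full 10 minutes.
3. Leave the tails in BM Purple with levamisole for about 24 hours. White at three hours is inconclusive. Stop sooner if matched sense samples start to darken.
4. Adjust enzyme concentration and temperature until the notochord stains with the blastema and wound epithelium still intact, then repeat your series.
5. Include newly cut tails as positive controls. Put some through your usual procedure and some through the longer one. The latter may saturate, which is no reason to stop the healed samples.
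6. Fix several uninjured tadpoles and only then cut their tails. Antisense-specific color in these opened notochords means the RNA was there before any wound.
7. If the signal still disappears, check by hybridizing on sections or examining a reporter line. Slicing your stained whole mounts would not help, as the barrier has already had its effect. Quantitative RT-PCR can check the broad trend, though a stump contains much besides notochord.

The support for these timings is limited and qualitative, and it is unknown which change matters most, so begin with all three. Even if the later stumps now stain, access may remain unequal. Present the figure as showing where the transcript is detected, without equating paler color with less RNA.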